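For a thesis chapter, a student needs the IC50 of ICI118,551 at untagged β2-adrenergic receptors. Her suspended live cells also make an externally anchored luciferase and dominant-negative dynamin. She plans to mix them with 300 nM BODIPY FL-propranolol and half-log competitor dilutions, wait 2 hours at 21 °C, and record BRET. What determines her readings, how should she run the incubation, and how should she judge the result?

Readings of this kind depend on both tracer occupancy and the density of receptors at the cell surface.

**1. Will her readings reflect occupancy alone?**

She cannot assume so, since inhibiting dynamin does not halt outward traffic. At 21 °C she should expect BRET to climb above the tracer-only value at low ICI118,551 concentrations and fall at higher ones, so a sigmoid would give an untrustworthy IC50. Added surface receptor is a possible, unconfirmed reason.

**2. How should she run the incubation?**

She should hold the cells on ice for the full 2 hours, which restores normal competition for this pair. She should then add substrate and measure quickly, without a wash, to limit warming.

**3. How should she judge the result?**

After subtracting tracer-free background and defining tracer alone as 100%, she should confirm that no low dose reproducibly exceeds it. Removing points or pinning the plateau would merely hide a problem. She can then fit one site, check that a longer cold incubation gives the same IC50, and state the temperature in her thesis.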